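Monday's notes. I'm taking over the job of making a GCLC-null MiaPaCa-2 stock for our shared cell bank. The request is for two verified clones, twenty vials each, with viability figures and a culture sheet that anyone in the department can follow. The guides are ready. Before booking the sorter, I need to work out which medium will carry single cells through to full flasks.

Most people would start with vitamin E, reasoning that without glutathione GPX4 stalls and ferroptosis follows. That would probably cost me the clones. Unsupplemented MiaPaCa-2 GCLC knockouts die with or without vitamin E, and about half of that death requires caspases.

What I need is 3 mM reduced glutathione, dissolved fresh, together with 100 µM β-mercaptoethanol in DMEM with 7.5% FBS. I'll sort into that 24 hours after transfection and verify by blot and sequencing. I mustn't let anyone drop the β-mercaptoethanol after a healthy-looking four days, because glutathione alone produces hardly any colonies.

Since findings vary from lab to lab, the sheet should describe our own clones. I'll compare propidium iodide uptake after 72–96 hours with nothing added, with both supplements, and with 10 µM vitamin E, borrowing an xCT knockout to show the vitamin is active. A vitamin E rescue would send me to BODIPY C11 and added ferroptosis protection. I expect none, in which case the sheet will specify fresh glutathione plus β-mercaptoethanol from thaw onward.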